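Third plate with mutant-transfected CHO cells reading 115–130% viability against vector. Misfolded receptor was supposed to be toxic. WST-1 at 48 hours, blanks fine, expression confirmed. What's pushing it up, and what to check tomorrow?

Most likely your vector wells are reading low, or the mutant cells are reducing more WST-1 each, since it measures metabolism. Tomorrow I'd check these in order:

1. Compare vector with untransfected and reagent-only wells. If vector is lower, suspect its prep or DNA dose, and use matched, endotoxin-free preps with wild-type receptor as the comparator.
2. Count Hoechst-stained nuclei after reading WST-1. More signal per cell suggests stress-altered metabolism, so switch to counts. More nuclei means a real growth or survival difference.
3. Check the transfected fraction and score a dead-cell dye in those cells, since untransfected neighbours can mask death.

If expressing cells are still healthy at 72 to 96 hours, CHO may simply tolerate this mutant.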